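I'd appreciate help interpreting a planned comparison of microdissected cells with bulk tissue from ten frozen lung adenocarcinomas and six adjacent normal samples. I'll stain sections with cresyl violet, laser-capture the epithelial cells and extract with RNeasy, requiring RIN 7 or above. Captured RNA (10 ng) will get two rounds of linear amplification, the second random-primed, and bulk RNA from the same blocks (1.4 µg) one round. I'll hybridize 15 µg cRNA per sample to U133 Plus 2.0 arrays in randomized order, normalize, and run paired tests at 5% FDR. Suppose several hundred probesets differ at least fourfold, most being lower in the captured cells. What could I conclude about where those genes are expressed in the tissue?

Lower signal in captured cells would normally point to stromal, vascular or immune expression. Here, though, every captured sample also gets a second amplification round that no bulk sample gets. Random priming shortens the products toward their 3' ends, so probesets further upstream can lose signal severely even when the starting RNA is identical. If only 1% of roughly 54,000 probesets were badly affected, that would give several hundred hits, mostly lower after capture, just as you describe.

Pairing, randomization and FDR control cannot remove a bias that repeats in every pair, and normalization won't correct probeset-specific losses. A good RIN only describes the RNA before amplification.

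To separate the causes, dilute bulk RNA to 10 ng and give it the same two rounds. Compare captured cells with that, then confirm key genes by in situ hybridization or immunostaining.

As planned, your list would mix real cell-type differences with amplification losses, so you could not conclude from it alone that any given gene is expressed mainly outside the epithelium.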